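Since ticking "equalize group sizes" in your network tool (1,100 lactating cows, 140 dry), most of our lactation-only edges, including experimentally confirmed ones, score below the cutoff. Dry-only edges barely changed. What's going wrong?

Most likely the option is subsampling your lactating cows down to 140 to match the dry group. That discards about 87% of them and makes standard errors roughly 2.8 times larger, so real but moderate edges fall below the cutoff. The dry group loses no animals, which explains why its edges barely moved.

Choose the setting by direction. For lactation-only edges, untick it, bootstrap both groups at full size and rank by the fraction of lactating fits containing the edge minus the dry fraction. For dry-only edges, keep it ticked and take the dry bootstrap fraction minus the fraction in lactating subsets of 140. That costs no dry-group power and usually ranks as well or better, though try both settings if false leads are costly.

To confirm the cause, check the log for the number of cows used per fit. Then run 20 or so random subsets of 140 lactating cows with the option off, keeping the other settings fixed.

- If the confirmed edges drop out in most subsets, it is lost power.
- If they usually survive, the equalized run may have used one unrepresentative draw. Average over at least 100 draws, stratified by herd, parity and days in milk.
- If they still rank near the top but miss the cutoff, the threshold is probably too strict for 140 animals. Recalibrate it against shuffled data at that size.

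Unticking the box does not fully solve the comparison, though. An edge that cannot be detected in 140 lactating cows could equally have been missed in 140 dry cows, so some of your lactation-only edges may be shared. Experimental confirmation settles that only if dry animals were tested too.

I would then test the differences directly on all available cows. For each candidate edge, regress the target on its regulators, lactation status and their interactions, adjusting for herd and parity, and control the false discovery rate at 5%. To use the tool's own scores instead, shuffle the group labels within herd at least 1,000 times, keeping the 1,100 to 140 split, and compare each observed difference with the shuffled ones.

Where the dry estimate is too uncertain to call, report the edge as detected in lactation and unresolved in dry cows. If you can add animals, add dry ones.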